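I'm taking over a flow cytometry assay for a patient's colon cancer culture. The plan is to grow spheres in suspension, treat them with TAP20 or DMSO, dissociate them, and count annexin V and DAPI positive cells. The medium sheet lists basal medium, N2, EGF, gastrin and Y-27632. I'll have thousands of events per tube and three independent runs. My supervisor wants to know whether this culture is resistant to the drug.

Counting more events won't reveal death that the medium has prevented. Y-27632 is on that sheet, and in floating patient colon cancer spheres it abolishes TAP20's killing of core cells. That happens before anything reaches the cytometer. The evidence rests on few cultures and varies between labs, so I need to see what ours does with and without it.

I'll form spheres in both media for three days, at 3,000 cells per well in 96-well ultra-low-attachment plates. Each set then gets DMSO or 5 µM TAP20 for 72 hours, with no nutrient changes. I'll process all four arms alike and compare each drug sample with DMSO from its own medium. Dissociation erases position, so I'll keep some spheres intact for live/dead staining of the cores.

Those intact wells will also let me compare viability, growth and compaction between the DMSO arms. If withdrawal stalls growth, that could hide a response as well. Should the cells need Y-27632 to recover at seeding, I can try washing it out before dosing, without counting on that to restore killing.

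If neither medium shows killing, I'll test in monolayers whether our drug stock blocks starvation-induced ATF4, and check TP53. Colon cancer lines need functional TP53 to die this way, although that isn't an established predictor for patient cultures. HCT116 spheroids grown without Y-27632 will go through the same workflow to show that I can detect the response. Glutamine starvation won't serve as that control, since labs disagree on whether GCN2 inhibition kills or protects even starved HCT116.

Similar killing in both media means I keep the current recipe. Killing only without Y-27632 means I show both results and say the culture isn't resistant. Two negatives with working controls mean no killing at this dose and time. If my only healthy spheres are supplemented ones that survive the drug, I'll tell my supervisor that sensitivity is undetermined.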